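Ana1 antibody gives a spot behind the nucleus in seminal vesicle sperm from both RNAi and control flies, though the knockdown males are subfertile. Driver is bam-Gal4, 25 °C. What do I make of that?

My best bet is that the spot is your secondary antibody. Ana1 is normally stripped from centrioles as sperm mature, and most goat and donkey IgG secondaries label that region of mature fly sperm by themselves, so the spot says little about your knockdown.

Run a no-primary slide of seminal vesicle sperm with identical incubation and imaging, since earlier stages can look clean. If the spot remains, switch to an alpaca VHH nanobody or chicken IgY secondary and test that alone too. Your primary might also bind nonspecifically, so include matched nonimmune IgG. Ana1-GFP in the same RNAi background gives an antibody-independent readout.

To judge the knockdown, stain whole-testis squashes alongside controls and measure Ana1 intensity and centriole length in mature spermatocytes and early spermatids, with Asl as an independent marker. Shorter, dimmer or missing centrioles would support depletion. It may be incomplete, since bam-Gal4 acts mainly in late spermatogonia and early spermatocytes, and Ana1 loaded before or despite the RNAi can persist into spermatids. Check whether the vesicles hold fewer sperm, too, since the worst affected cells may never reach them.

If depletion is weak, raise the cross at 29 °C with matched controls, add UAS-Dicer-2 for a long hairpin, or remove one copy of ana1. Reproduce the subfertility with a second, nonoverlapping hairpin before attributing it to Ana1.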